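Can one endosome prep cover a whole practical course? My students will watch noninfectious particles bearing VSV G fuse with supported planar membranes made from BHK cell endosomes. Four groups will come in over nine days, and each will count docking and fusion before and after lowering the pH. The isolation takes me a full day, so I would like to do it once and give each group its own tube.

Probably, provided the tubes stay at 4 °C. Avoid the −80 °C freezer, since thawed endosomes can make irregular membranes where particles land perfectly well and never fuse. Your students would think their acidification had failed. Refrigerated endosomes should last up to two weeks and retain around three-quarters of their fusion permissiveness. Have each group spread a new membrane, check that it is smooth, and divide fused by docked particles. Experience here is limited to Lassa pseudovirions, so rehearse with your VSV G particles on fresh and nine-day-old stock.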